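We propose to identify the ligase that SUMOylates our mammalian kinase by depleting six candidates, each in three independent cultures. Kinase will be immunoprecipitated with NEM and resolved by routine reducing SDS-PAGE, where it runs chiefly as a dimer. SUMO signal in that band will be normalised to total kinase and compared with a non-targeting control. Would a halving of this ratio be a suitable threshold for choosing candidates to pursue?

Before discussing thresholds, I would question a readout taken from an intact complex. Binding reflects exposure as well as abundance, and a buried target scores low however much is there. Astrocytes in fixed brain, for example, can appear nearly negative for a GFP reporter until sections are heated, probably because fixation obscures the antibody's sites.

Here the dimer itself may do the obscuring. Control SUMO signal could sit near background, leaving no measurable decrease when the true ligase is depleted. That candidate would be discarded under any threshold.

Please base the analysis on released monomers, since SDS-resistant dimers can hide SUMO while remaining readily detectable with other antibodies. Add a preliminary time course in reducing 2× SDS loading buffer, provisionally 5, 15, 30 and 60 minutes at 95°C, alongside the routine preparation. Select the gentlest near-complete dissociation, requiring a gain in monomer to exclude simple protein loss. Verify any emerging signal with SUMO protease. Then treat all samples that way, and set the threshold from the variation among dissociated controls.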